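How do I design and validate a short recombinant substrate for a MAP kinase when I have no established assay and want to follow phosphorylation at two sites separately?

I would use a 60 to 100 residue disordered fragment of a natural substrate, keeping its docking motif and two Ser-Pro or Thr-Pro sites. Keep native spacing, ideally with the sites 15 to 40 residues beyond the motif, and mutate any other such sites to alanine. Include a tryptophan for quantification and a cleavable His tag, express in E. coli, and confirm the intact mass.

Validate it in this order:

- Try 10 µM substrate, 10 to 100 nM active kinase, 0.5 mM ATP, 10 mM magnesium chloride and 1 mM DTT at pH 7.5 and 25 °C, alongside a known substrate.
- Sample from 0 to 120 minutes, quenching in SDS buffer for Phos-tag gels or acid for intact mass.
- Test both single alanine mutants and the double, which should remain unphosphorylated.
- Confirm that mutating the docking motif slows the reaction and that initial rates scale with enzyme.

To follow the sites separately, my first choice is time-resolved NMR on 50 to 100 µM nitrogen-15 labelled protein with 2 mM ATP, assigning peaks with the mutants. Without NMR, use LC-MS of digests, designing in a protease site between the two positions, since intact mass only counts phosphates. Phosphospecific antibodies are easier for many samples, provided each fails to detect its alanine mutant.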